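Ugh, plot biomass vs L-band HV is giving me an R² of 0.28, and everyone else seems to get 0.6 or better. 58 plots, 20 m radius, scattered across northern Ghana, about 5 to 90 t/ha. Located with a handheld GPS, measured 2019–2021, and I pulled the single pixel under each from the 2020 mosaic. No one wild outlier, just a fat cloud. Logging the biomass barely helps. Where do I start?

Start by replacing the single pixel with a 3 × 3 average. My best bet is speckle plus location mismatch, since your plots cover only about two 25 m pixels, and GPS and mosaic errors can easily put you on the wrong one. Average in linear power (DN squared), then convert with 10 log10(mean) − 83. Try 5 × 5 too, where imagery shows uniform woodland, and average the 2019 to 2021 mosaics, dropping plots cleared in between. If R² climbs, you've found much of the problem.

Next, suspect moisture, because scattered plots fall in strips acquired on different days. Colour the residuals by the mosaic's date layer. If they group by date, add a date effect or use dry season scenes, ideally December to February.

Then there's plot sampling noise. In savanna, one big tree can dominate 0.13 ha. Check whether plots with a few large stems, or unlike their surroundings, fit worst. If so, the fallback is pooling nearby plots or measuring some of 0.5 to 1 ha, which usually helps more than a fancier model.

Compare RMSE with those other studies as well. Many use bigger plots and a wider biomass range, which raises R², so you may have a useful calibration without reaching 0.6.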